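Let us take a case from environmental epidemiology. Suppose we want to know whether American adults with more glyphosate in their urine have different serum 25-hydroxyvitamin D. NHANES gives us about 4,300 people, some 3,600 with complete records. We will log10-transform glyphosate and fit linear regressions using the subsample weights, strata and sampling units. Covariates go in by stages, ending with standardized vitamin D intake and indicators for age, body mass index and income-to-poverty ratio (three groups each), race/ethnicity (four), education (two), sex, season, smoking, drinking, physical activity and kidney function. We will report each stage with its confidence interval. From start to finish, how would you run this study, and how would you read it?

The first quantity that could run out is degrees of freedom, which depend on sampling units and strata. The full model has about 18 slopes, while one NHANES cycle supplies only about 15 design degrees of freedom. However, 4,300 adults in the glyphosate subsample implies about three cycles, giving roughly 45, or 27 after the usual software deduction. The model therefore fits comfortably.

The two markers also run on different clocks. Glyphosate clears over hours, whereas 25-hydroxyvitamin D has a half-life of roughly two to three weeks. If only a third to a half of the variance in spot samples reflected habitual exposure, the slope for habitual exposure would shrink by a similar factor. This limits what a null result means, but leaves the question about measured urinary glyphosate answerable.

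Urine concentration varies severalfold with hydration, comparable to the spread in glyphosate itself, and adjusting for kidney function does not correct this. Dilution probably adds mostly noise, but could bias a small slope if it tracks vitamin D after adjustment. Adding log urinary creatinine checks that cheaply.

The study can proceed as planned, with that extra model. Merge the cycles by participant identifier, divide the subsample weights by the number of cycles, and document the handling of non-detects. Declare the survey design before restricting to complete adult records, and compare the roughly 700 excluded people with those retained. Fit every stage on the same 3,600 so that changes reflect adjustment, then check curvature and try continuous age and body mass index. Each coefficient is the mean difference in 25-hydroxyvitamin D per tenfold higher glyphosate, with a confidence interval of very roughly ±3–5 nmol/L. Shrinkage across stages suggests confounding, while a stable estimate excluding zero supports an adjusted cross-sectional association without establishing cause or direction.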